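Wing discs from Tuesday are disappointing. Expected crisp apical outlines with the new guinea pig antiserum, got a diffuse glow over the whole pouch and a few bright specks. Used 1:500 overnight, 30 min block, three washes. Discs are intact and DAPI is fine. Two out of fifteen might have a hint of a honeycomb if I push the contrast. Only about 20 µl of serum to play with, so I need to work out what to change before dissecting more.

My best bet is serum background hiding a weak signal.

1. Preabsorb 2 µl of serum at 1:50 overnight against fixed larval tissue, ideally lacking the antigen. Spin at full speed for 10 minutes to remove the aggregates that probably caused the specks.
2. Compare final dilutions of 1:500, 1:2,000 and 1:5,000 with a secondary-only control. Block for an hour in 5% normal serum and wash four times for 20 minutes in PBS with 0.1% Triton.
3. If the glow clears without revealing outlines, suspect fixation and try just 10 minutes in formaldehyde, or heat-methanol fixation. For an extracellular epitope, you could also add primary to live discs before fixation can mask it, though this costs more serum and the peripodial membrane limits apical access.

Before dissecting, reimage your two hopeful discs with fine apical confocal steps, since a full projection can bury a honeycomb. Posterior RNAi with hh-GAL4 would later confirm specificity.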